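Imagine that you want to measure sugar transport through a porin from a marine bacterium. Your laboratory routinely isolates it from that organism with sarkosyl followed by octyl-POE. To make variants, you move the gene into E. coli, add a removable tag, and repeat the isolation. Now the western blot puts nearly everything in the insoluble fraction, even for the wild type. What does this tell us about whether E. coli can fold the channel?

A solubility blot reflects everything that has happened to the sample, including the first detergent it met. Sarkosyl is meant simply to dissolve the inner membrane, but it can also leave a foreign porin stuck in what remains. We don't know why, and the evidence is limited. Plenty of porins are unaffected. Still, success in the marine organism gives you no guarantee in E. coli, and this pellet cannot settle the folding question.

So go back one step. Divide your total membranes, give one portion sarkosyl, and spare the other. Then offer both the same extractant, say 5% Elugent or 1% SB3-14. Spin, and load equal shares of every soluble and insoluble fraction, remembering the wash. If only the spared portion releases the channel, drop sarkosyl and let chromatography do the cleaning.

Before you scale up, think about that tag. TEV protease can be inactive in SB3-14, so confirm cutting in your chosen detergent. Once the protein is pure, you can ask about folding properly, by checking its assembly on gel filtration and comparing boiled with unheated samples.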